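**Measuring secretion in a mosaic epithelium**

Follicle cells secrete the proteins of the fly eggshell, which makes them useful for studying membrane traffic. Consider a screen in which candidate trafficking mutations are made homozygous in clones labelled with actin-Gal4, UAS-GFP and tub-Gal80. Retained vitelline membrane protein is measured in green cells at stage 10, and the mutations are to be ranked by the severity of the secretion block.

The critical detail is the chambers' age. From stage 6, this driver can apparently overcome Gal80 and light up non-mutant cells, so severe blocks average out as mild. Support is limited, and matched FLP-free flies provide a local check.

Because this assay cannot move before stage 6, rank mutations using clones identified by absence of ubiquitin-driven nuclear GFP. Absence alone is insufficient, since mechanical injury can erase fluorescence and staining in outwardly intact cells. Use gentle needle dissection, fix before pipetting, locate twin spots, and examine similarly handled, clone-free ovaries for imitations.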